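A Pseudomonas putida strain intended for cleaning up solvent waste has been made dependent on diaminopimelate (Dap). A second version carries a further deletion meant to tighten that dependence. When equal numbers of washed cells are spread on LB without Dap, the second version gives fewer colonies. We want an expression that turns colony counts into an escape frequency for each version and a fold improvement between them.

Plate both versions on an osmoprotective medium as well as LB, such as brain-heart infusion agar containing 100 g/L sucrose and 5 mM magnesium sulfate. The reason follows from how colonies arise.

Of N viable cells plated, a fraction f have escaped, and each forms a colony with probability s. The expected count is C = Nfs, so C/N estimates fs. Dap cross-links the wall, and escapees with poor walls may burst on LB, making s small. Replication leaves s unchanged.

The apparent improvement is therefore

R = (f₁/f₂) × (s₁/s₂).

A deletion that leaves mainly fragile escapees lowers s₂ and inflates R, even if f barely changes. Protecting those cells should raise s and bring R nearer the true ratio.

On each medium, obtain N from Dap-supplemented plates, and obtain C after counts plateau and colonies regrow on that same selective medium. Report C/N and R with confidence intervals. Because s cannot exceed one, base containment on the higher frequency.

Osmotic rescue is inferred from a few E. coli strains and remains unproven. Your paired plates will show whether the medium matters in P. putida.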